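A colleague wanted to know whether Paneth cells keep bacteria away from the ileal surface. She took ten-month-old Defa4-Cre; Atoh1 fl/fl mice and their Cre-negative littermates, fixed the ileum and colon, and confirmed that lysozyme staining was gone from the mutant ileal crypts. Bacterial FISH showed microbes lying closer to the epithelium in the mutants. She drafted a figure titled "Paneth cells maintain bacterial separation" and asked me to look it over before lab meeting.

These mice are ten months old. Although this cross serves as a Paneth ablation model at about 6–10 weeks, from roughly six months you should expect an ileum made mostly of enterocytes. Goblet and enteroendocrine cells also require Atoh1, and they become depleted too, while the colon is spared. Her bacteria could therefore be closer because mucus is missing. A lysozyme stain looks the same whether one lineage has gone or three.

I suggested these steps.

1. Write down the driver's nominal target, Paneth cells, and then every lineage that needs Atoh1. Treat the longer list as the possible loss wherever the driver is active.
2. Recut the ileal blocks and stain for MUC2, chromogranin A and DCLK1 alongside lysozyme. Judge the DCLK1-positive tuft cells separately, since they can develop in the ileum without Atoh1.
3. Put colon from the same mouse on each slide. It should retain goblet, enteroendocrine and tuft cells, proving that those three stains work. It normally lacks Paneth cells, so use control ileum to check the lysozyme stain.
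4. Count each cell type per crypt-villus unit in these mutants and in young ones, each against age-matched controls. Add intermediate ages to locate the transition.
5. Name the figure for the cells actually missing. If the loss is broad, it shows the effect of small intestinal secretory cell loss.
6. For the Paneth claim, repeat the FISH in young mutants whose other lineages are confirmed intact. Corroborate it with a Cre-activated DTA ablation allele, which kills recombined cells and so should leave no mutant clones.

The evidence for this progression is thin, qualitative and drawn from mice that also overexpressed TNF, and the age of onset is unknown. Her own sections must settle how far it has gone in her colony.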